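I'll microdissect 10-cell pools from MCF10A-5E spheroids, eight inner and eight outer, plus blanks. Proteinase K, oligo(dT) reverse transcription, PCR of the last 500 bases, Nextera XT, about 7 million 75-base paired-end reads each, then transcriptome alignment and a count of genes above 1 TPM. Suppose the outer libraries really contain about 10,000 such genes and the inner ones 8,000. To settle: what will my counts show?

The counts should show roughly 10,000 genes for the outer pools and 8,000 for the inner ones, a ratio near 1.25, with some scatter among pools.

The main question is whether the depth is enough at the cutoff. At 7 million reads, 1 TPM corresponds to roughly seven reads, or three to four if only half align. Genes right at the threshold will therefore fall on either side by chance, but those at several TPM will almost always be counted. Crossings go both ways and both groups have the same depth, so this might shift the totals modestly but will not erase a 2,000-gene gap.

Amplifying only the last 500 bases still leaves enough sequence to assign most reads to genes, and any distortion from transcript-length correction applies to both groups. Losses during capture and reverse transcription occur upstream, so they are already reflected in what the libraries contain.

Quantify all sixteen libraries with the same settings, and report each group's mean and spread, with the blanks alongside.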